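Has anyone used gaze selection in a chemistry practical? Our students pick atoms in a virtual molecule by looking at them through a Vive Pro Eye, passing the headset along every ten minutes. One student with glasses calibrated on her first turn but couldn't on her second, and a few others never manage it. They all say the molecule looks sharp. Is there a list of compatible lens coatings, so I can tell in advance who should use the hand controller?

Her coating didn't change between turns, but the fit did. Frames tend to catch the rubber light shields at the bottom of the headset and flip them over the tracker's infrared lights, which students won't necessarily see.

At every handover, fold those flaps down, away from the lenses, and confirm they stay there. Switch the headset on well before class to limit fogging. This advice comes from practical experience, so test it by retrying your unsuccessful students. Expect most to calibrate, but with more offset and jitter than their classmates, and size the selectable atoms accordingly.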